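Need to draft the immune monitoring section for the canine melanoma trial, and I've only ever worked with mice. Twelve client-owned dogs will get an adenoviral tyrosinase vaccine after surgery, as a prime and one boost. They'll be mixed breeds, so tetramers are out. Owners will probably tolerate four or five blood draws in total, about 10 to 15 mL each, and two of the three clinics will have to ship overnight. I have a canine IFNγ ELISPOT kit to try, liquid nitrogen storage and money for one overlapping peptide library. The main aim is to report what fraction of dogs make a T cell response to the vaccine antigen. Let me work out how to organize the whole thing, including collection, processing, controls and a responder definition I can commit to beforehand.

I'll use batched IFNγ ELISPOT on frozen PBMCs, comparing each dog with its own baseline.

1. I'll collect 15 mL in heparin, size permitting, at screening, before priming, at the boost, and two and six weeks afterward. Two weeks after boosting is my primary timepoint.
2. All clinics will draw Monday to Thursday, with insulated room temperature shipping. I'll hold local blood overnight to match, isolate within 24 hours, and freeze in 90% FBS with 10% DMSO, expecting roughly 10 to 20 million cells.
3. My library will be 15-mers overlapping by 11, matching the insert. If that's xenogeneic, responses won't prove recognition of canine tyrosinase.
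4. Each dog's samples will share a plate, with triplicates of 200,000 rested cells, peptides at 1 to 2 µg/mL each, matched DMSO, ConA and a reference dog aliquot. Evaluable samples need 70% viability and a clear ConA response.
5. A responder needs at least twice DMSO background, 50 net spots per million, and twice its higher net baseline. I'll report responders among all twelve and among evaluable dogs, with exact 95% intervals.

First I'll pilot shipping and freezing with healthy dog blood, then lock the thresholds. Granulocyte carryover is common in dogs, so if it's heavy, I'll deplete them or arrange same-day separation.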